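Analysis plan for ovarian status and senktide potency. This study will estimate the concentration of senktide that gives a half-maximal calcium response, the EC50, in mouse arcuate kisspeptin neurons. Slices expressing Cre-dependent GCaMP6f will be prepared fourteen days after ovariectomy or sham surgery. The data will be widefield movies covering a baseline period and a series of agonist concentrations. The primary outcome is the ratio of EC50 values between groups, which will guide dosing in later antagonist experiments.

The EC50 depends on recording the true top of each curve, so illumination will be validated in both groups before data collection. Ovariectomy can raise resting fluorescence severalfold, even with a constitutive promoter, apparently unchanged indicator protein and no extra baseline events. Light suited to shams could therefore clip responses, creating a false plateau and an artificially low EC50. Light suited to ovariectomized tissue could hide small sham responses in noise.

1. We will pilot the highest senktide concentration in both groups and examine raw pixels at the peak. Evidence for the brightening comes from a single reporter line, so its size will be checked locally.
2. Every slice will first be imaged at one shared, nonsaturating setting to document its background-subtracted, event-free brightness.
3. If no single setting suits the full series, exposure and gain will stay fixed while illumination is adjusted to match baseline histograms. The 90th percentile will start below about 30% of camera range. Settings will then remain constant for that slice.
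4. Delivered power will be measured and recorded. Underlying brightness will be approximated as (fluorescence − camera offset)/(power × exposure).
5. We will verify unsaturated peaks, comparable adjusted baselines and similar bleaching. Clipped series will be repeated on fresh slices with less light, because simply dropping saturated cells would remove the strongest responders.
6. Responses will be expressed as ΔF/F0 = (F − F0)/F0, using resting fluorescence before any drug as F0. Detection thresholds will scale with each cell's noise.
7. We will fit sigmoidal concentration-response curves and compare log EC50, with cells nested within slices and mice. The back-transformed difference will give the EC50 ratio and its confidence interval.

Fitted maxima will be interpreted cautiously, since a larger F0 shrinks an equal absolute rise. We will not attribute brightness to expression without measuring protein, or to resting calcium without calibrated ratiometric or lifetime measurements.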